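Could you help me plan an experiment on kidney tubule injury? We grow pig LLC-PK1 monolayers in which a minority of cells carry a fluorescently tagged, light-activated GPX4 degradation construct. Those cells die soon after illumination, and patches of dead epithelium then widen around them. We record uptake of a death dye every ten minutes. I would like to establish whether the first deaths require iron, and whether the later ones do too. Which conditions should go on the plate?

The standard choice would be deferoxamine, but it crosses membranes poorly. After such an abrupt trigger, it can keep patches from widening while the first cells die anyway, making them look iron independent. Hours of preincubation are no dependable remedy. Those cells probably use internal iron, whereas spread also needs iron at the cell surface.

1. Make membrane-permeable 2,2′-bipyridyl your main test. Prepare a 100 mM stock in DMSO (15.6 mg/mL) and dilute it 1:1000 to 100 µM. Give control wells 0.1% DMSO.
2. Add it before the light and leave it in. Try a lead of 30–60 minutes, although the best timing is unknown.
3. Keep some treated monolayers dark to learn how long they tolerate it. If they suffer, reduce the dose or recording time.
4. Give separate wells 100 µM deferoxamine to ask whether spread needs extracellular iron.
5. Include 3–5 µM ferrostatin-1 wells to corroborate ferroptosis, since bipyridyl binds other metals too. Dose before illumination, or you may save only neighbors.
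6. Mark expressing cells before exposure, because their tag will be degraded. Plot percent death over time separately for them and their neighbors, and compare areas under the curves. Pooling could disguise blocked spread as partial rescue.
7. Verify that GPX4 still disappears under chelation, and illuminate a construct lacking the degron to measure light damage.

If bipyridyl protects the expressing cells, you have support for iron dependence, whatever deferoxamine does to them. Protection of neighbors by deferoxamine suggests a role for external iron, although that location is only inferred from permeability.

The evidence is narrow and results from other labs are mixed, so check the contrast between the chelators in your kidney cells. The concern applies chiefly to acute triggers, as deferoxamine often blocks slower, drug-induced ferroptosis.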